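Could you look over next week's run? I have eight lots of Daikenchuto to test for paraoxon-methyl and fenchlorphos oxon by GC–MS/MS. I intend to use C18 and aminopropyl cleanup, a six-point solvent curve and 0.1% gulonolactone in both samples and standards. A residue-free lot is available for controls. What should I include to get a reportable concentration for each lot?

That curve will give you about half the true concentration of both oxons, despite the protectant. Spike your residue-free lot's finished extract and solvent at the limit, both with gulonolactone. After normal standing, alternate triplicate injections and subtract any blank signal. If extract gives under 70% of the solvent response, try calibrating in blank extract or by standard addition, keeping standing times equal. These fixes remain unproven here, so run independent pre-extraction spikes across your range. Report the eight lots once recoveries reach 70–120% with relative standard deviation at most 20%.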